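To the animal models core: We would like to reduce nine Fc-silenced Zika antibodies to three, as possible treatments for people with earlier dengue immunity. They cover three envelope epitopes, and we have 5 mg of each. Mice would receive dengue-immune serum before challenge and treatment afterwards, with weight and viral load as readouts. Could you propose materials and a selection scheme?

Your treatments will meet a virus already coated with other antibodies, and we get to choose those antibodies. When a drug has to compete for its target, its score describes the rival as well as the drug. A convenient rival may therefore select differently from the one found in patients.

Here the rival is the dengue-immune serum. Our easiest source would be mice, but their antibody repertoire differs from ours, so we could discard something that would cope with human antibodies.

In dengue models, candidates that fail against mouse serum can protect against human serum, probably in part because of this competition. The evidence is thin, and for Zika it is only a suspicion. Running both kinds of serum side by side should show whether it applies.

We propose obtaining sera from at least two people recovered from primary dengue, and keeping them separate. On K562 cells, we would find each serum's peak enhancing dilution and measure how far each candidate suppresses infection there. In dengue, this follows protection across epitopes better than neutralization or avidity does, although we would not borrow its cutoff for Zika.

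We would then pilot each serum's dose in mice and test all nine candidates, with nonbinding, known protective and nonimmune-serum controls. A mouse-serum arm can help with ranking, but the six you drop should be chosen on the human-serum results.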